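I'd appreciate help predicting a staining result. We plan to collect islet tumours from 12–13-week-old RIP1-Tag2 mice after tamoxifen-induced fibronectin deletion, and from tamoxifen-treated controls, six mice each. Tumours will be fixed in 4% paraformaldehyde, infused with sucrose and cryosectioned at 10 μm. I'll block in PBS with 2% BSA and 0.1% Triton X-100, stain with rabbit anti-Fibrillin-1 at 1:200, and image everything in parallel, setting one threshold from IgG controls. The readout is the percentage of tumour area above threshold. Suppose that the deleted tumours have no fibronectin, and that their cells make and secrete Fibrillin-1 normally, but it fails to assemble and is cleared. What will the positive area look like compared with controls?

The point to consider is that Triton permeabilises the sections, so the antibody can reach Fibrillin-1 inside cells as well as in the matrix. Since the deleted tumours still make the protein, could that intracellular pool keep the positive area high?

For that to happen, a large share of the tumour would have to hold enough Fibrillin-1 to exceed your threshold. With normal secretion, however, the protein passes through the endoplasmic reticulum and Golgi within hours, whereas assembled microfibrils accumulate over weeks and present densely packed epitopes. You have also specified that the unassembled protein is cleared, so it builds up neither inside nor between cells. An IgG-based threshold is fairly permissive and may pick up some perinuclear signal in producing cells, but that small contribution should be similar in both groups.

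In controls, most of the positive area should come from extracellular fibrils, particularly around vessels and in the stroma and capsule. This is the pool that disappears when assembly fails. Staining in parallel and applying one threshold will preserve that difference, and you should average the fields within each mouse to compare six values per group.

The Fibrillin-1-positive area should be markedly lower in the deleted tumours, with the fibrillar network largely missing. It need not reach zero, because faint cellular staining and any microfibrils laid down before deletion may remain.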